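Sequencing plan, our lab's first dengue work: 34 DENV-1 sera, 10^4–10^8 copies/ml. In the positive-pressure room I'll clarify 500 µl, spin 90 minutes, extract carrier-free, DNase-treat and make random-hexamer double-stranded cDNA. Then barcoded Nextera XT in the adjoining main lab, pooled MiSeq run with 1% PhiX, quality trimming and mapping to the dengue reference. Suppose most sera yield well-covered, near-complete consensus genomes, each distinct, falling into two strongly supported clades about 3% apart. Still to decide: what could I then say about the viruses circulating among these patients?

Random hexamers copy whatever RNA is in the extract, so each library will contain host and reagent sequences alongside the virus. Mapping selects the dengue reads, and the consensus reports the majority base at each position. Coverage should broadly follow titre, with gaps most likely near 10^4 copies/ml.

Stray laboratory virus would be copied too, but to change a consensus it would have to resemble DENV-1 closely enough to map and then outnumber the patient's reads. Unrelated viruses and PhiX will not give dengue genomes. This is our first dengue work, so there is no evident source of dengue cultures, clones or amplicons in either room. A contaminating stock, or spillover from one high-titre serum, would also give identical or nearly identical genomes across samples, whereas these are each distinct. The small share of reads misassigned within a MiSeq pool should not overturn a well-covered consensus. Contamination is not a credible explanation for this pattern, and the genomes can be taken as the patients' own.

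A 3% difference across roughly 10.7 kb is about 320 nucleotides, far beyond consensus sequencing error. Dengue accumulates very roughly 7–10 substitutions per genome per year along a lineage, putting the clades' common ancestor on the order of two decades back. They could not have diverged during one outbreak or season. The distance is below the approximately 6% conventionally separating genotypes, so they are probably lineages within one genotype.

I could therefore say that **at least two genetically distinct DENV-1 lineages were circulating among these patients**, with variation within each, and call them co-circulating where collection dates and places overlap. I would report the number of successfully sequenced patients in each clade, then place the genomes in a tree with dated regional references to name the lineages and identify their closest relatives.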